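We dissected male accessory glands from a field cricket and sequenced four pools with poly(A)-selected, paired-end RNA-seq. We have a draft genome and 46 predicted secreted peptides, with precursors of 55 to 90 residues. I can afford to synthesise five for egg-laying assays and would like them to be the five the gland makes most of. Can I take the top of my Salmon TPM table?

Rank them on coding-sequence (CDS) depth before ordering. Your CDSs are under 300 bases, and such genes can have most of their reads in a long 3′ untranslated region (UTR). Whole-transcript TPM counts those reads, so a barely produced peptide could make your top five. Dividing by transcript length cannot correct uneven coverage.

1. Align to the genome with a splice-aware aligner and check each candidate's CDS boundaries.
2. Divide the aligned bases within each CDS by its length. Count overlapping mates once and share multimapping reads fractionally.
3. Divide that depth by the summed depths of all coding genes, multiply by one million, and rank by the mean of your four pools.
4. View coverage for the leaders and any gene that moves sharply. Confirm that reads cover the mature peptide. Where UTR reads explain a disagreement, follow the CDS ranking.

This correction rests on few examples and misses differences in translation, processing and stability, so check your five by mass spectrometry of the secretion if you can.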